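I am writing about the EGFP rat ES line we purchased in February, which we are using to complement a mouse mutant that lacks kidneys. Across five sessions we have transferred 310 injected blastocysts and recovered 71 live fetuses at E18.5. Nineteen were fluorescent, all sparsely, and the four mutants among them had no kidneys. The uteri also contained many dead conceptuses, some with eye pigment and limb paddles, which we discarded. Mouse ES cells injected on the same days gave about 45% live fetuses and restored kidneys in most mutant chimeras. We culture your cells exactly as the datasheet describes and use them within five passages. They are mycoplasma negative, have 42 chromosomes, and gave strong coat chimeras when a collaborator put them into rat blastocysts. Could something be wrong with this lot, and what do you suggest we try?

A faulty lot is unlikely, given the chromosome count and strong rat chimeras. More probably, your embryos with the most rat cells died, a recognised problem in mouse hosts. Eye pigment and limb paddles show that they reached about E11.5 to E12.5.

Rat cells contribute poorly to mouse metanephric mesenchyme, so kidney rescue needs high chimerism: roughly 30 to 40% in the tail in Osr1 mutants, though your strain may differ. Such embryos tend to die by about E14.5, so collecting at E18.5 would probably miss every rescue.

We suggest collecting at E11.5 and, for most litters, E13.5, comparing about three, six and ten cells per blastocyst. Image and genotype every conceptus, including dead ones, using mouse-specific primers and an uninjected control. Dead tissue autofluoresces, so confirm its signal by rat-specific qPCR. Plot kidney number against tail chimerism measured by flow cytometry, since absent kidneys in sparse chimeras like your four are inconclusive. Stain the kidney region for GFP and Six2.

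If live mutants have rudiments, use the dose that gives the most at E13.5. For further differentiation, culture them on filters for five to seven days, or try grafting into immunodeficient mice.

If even highly chimeric mutants lack rat cells in the kidney mesenchyme, a replacement lot is unlikely to help. Try another host mutation, preferably Osr1, which vacates both the nephron progenitor and ureteric bud niches, or, if your question allows, mouse cells in Sall1 mutant rats.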